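Compression testing is meant to reveal the strength of a gel's protein network. However, legume suspensions thickened with calcium trap air, and setting them by heat expands the bubbles, whereas pressure shrinks them. Heat-set gels can test softer, probably because of the holes, so cut sections need inspecting. In general, a ranking can be decided by a side property that feeds the score.

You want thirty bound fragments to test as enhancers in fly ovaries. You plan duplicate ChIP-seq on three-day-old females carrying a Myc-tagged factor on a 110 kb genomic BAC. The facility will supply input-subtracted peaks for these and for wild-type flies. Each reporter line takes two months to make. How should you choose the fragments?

The candidates are unequal in starting quantity, and a subtracted score favours those with more. Match the parts:

| Part | Gels | ChIP-seq |
|---|---|---|
| Property sought | Network strength | Binding |
| Score | Hardness | ChIP minus input |
| Probable side influence | Freedom from voids | Extra DNA copies |
| Unduly favoured | Pressure-set gels | The BAC's source interval |
| Separate evidence | Cut sections | Binding motif |

Choosing by score alone could waste months on unbound DNA beside the factor's gene. Unlike a hole in a gel, a false peak may look perfectly normal, so you must screen by location.

Suspect peaks can run the length of the cloned interval even after input and untagged controls are applied. Obtain the BAC's coordinates, aligning its end sequences if necessary, and withdraw every peak between them. Work out the motif from the other control-filtered peaks, and draw your thirty from that list. Admit a fragment from inside the interval only if it has independent support, such as a strong motif match close to a well-defined summit.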